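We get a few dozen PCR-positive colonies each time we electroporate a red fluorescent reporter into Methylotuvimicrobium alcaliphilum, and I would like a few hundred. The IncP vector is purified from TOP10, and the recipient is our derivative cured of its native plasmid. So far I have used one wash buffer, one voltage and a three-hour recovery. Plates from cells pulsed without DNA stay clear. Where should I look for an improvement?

Most people would start by adjusting recovery and pulse conditions, and that is the right move here. Such tuning can be wasted on this species when the plasmid comes from E. coli lacking Dcm, or both Dam and Dcm. Your TOP10 host provides both marks, so keep using that DNA. Competition from the native plasmid is also excluded in your cured recipient.

Begin by splitting one pulsed sample into antibiotic-free recoveries lasting three hours, overnight and a full day. Then try voltages on either side of your present setting, followed by an alternative low-conductivity wash. Hold the DNA preparation, DNA mass and cell density constant, and retain your no-DNA control. Plate a dilution without antibiotic to see whether stronger pulses are killing too many cells.

Run each comparison about three times, with your current procedure as the reference, and calculate colonies / (micrograms of DNA × fraction plated). Longer recovery can raise counts through cell division, which matters if you need independent clones. Adopt the conditions that consistently perform best, and continue confirming colonies by PCR.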